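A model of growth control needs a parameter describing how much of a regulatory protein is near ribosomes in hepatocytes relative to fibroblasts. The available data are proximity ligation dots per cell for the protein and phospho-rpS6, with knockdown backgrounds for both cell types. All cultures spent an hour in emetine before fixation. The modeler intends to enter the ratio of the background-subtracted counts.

That ratio could mistake unequal drug-induced losses for biology. Write counts as D = B + kAR, with background B, detection factor k, undisturbed association A and retention R. Even with equal k, the ratio recovers relative association only if R matches. Emetine can lower R because stalled ribosomes need not keep their regulators. Vehicle defines R = 1, giving R = (treated − B)/(vehicle − B). Remeasure both cell types with vehicle and with 100 µg/ml cycloheximide for 15 minutes, since supporting evidence covers only one protein. Require R near one and baseline phospho-eIF2α, the initiation-arrest marker.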